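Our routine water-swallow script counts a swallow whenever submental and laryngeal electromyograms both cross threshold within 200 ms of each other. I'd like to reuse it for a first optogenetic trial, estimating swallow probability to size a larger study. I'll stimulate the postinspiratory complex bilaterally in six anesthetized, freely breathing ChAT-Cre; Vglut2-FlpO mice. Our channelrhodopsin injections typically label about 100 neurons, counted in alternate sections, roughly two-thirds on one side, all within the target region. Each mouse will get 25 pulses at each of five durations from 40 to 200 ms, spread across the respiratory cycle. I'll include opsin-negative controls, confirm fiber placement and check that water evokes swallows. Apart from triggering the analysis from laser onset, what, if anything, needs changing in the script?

For the script to give me a swallow probability, stimulation has to reach the right cells, real swallows have to cross threshold, and other events have to fail the rule.

About 100 neurons in alternate sections is a modest count, but all are on target. The uneven split could affect how strongly I drive the response, though it is typical of our injections and should carry over to the larger study. Fiber checks and opsin-negative mice cover placement and light artifacts. Water trials show that the anesthetized mouse can swallow and that my electrodes detect it. Spreading pulses across the cycle covers respiratory phase.

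What I haven't established is that coincident activity means a swallow. With water, that is a reasonable shortcut because the stimulus calls up the swallow reflex. Here I am driving a region involved in postinspiratory laryngeal control, which could recruit laryngeal and submental muscles without launching the swallow sequence. Every pulse lasts 200 ms or less, so any such shared response would probably fall inside my window. Opsin-negative mice would not expose this, because the false events would require the opsin. I could then overestimate swallow probability and size the larger study wrongly.

Would a narrower window or higher threshold help? Directly driven bursts could be both simultaneous and large, so neither is dependable. Pattern should discriminate better. A swallow has a stereotyped shape, with submental activity peaking before laryngeal activity, and runs its course once triggered. I would expect directly driven activity to track the light and lengthen with the pulse. My five durations and water trials already provide those comparisons.

I'll keep the threshold rule only to find candidates, and add a classification step using burst order, peak delay, shape and duration, referenced to each mouse's water swallows. After checking it against a hand-scored subset, blind to the script's labels, I'll report nonswallow activation separately and size the study from classified swallows alone.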